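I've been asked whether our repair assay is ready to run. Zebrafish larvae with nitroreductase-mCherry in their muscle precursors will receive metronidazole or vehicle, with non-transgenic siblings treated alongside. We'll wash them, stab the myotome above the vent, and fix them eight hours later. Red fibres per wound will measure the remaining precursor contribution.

Drug toxicity is the obvious worry, but the non-transgenic siblings cover that. What bothers me is treating a protein's location as proof of its origin. Anything durable and mobile can mark cells that never made it. In plant roots, some reporter protein slips into neighbouring cells, making a gene's territory look too wide.

Here we'd kill cells full of mCherry, then tear the fibres beside them. Those fibres probably absorb released protein, so I'd overestimate contribution and underrate the ablation. Vehicle larvae wouldn't warn me.

It isn't ready, because a fibre can redden after this treatment with no fusion in its history. I'll keep the larvae alive and image the same myotomes before wounding, a few hours after, and daily for three days. I'll exclude and report previously red fibres and those that light up quickly and fade, counting only lasting label gained from about one to two days.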